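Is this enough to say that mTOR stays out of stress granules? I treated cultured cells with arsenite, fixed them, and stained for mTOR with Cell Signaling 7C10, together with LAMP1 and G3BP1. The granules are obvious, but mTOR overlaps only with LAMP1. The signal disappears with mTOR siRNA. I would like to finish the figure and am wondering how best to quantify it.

The clone number is what catches my eye. After arsenite, 7C10 shows lysosomal mTOR but can leave granules blank, whereas Santa Cruz sc-1549-R stains mTOR in granules. Your siRNA result confirms the signal you can see. It cannot tell you about a pool that this clone misses.

Prepare two identically treated coverslips per condition, including untreated cells. Stain one with 7C10 and LAMP1, and the other with sc-1549-R and G3BP1. They must be separate because both mTOR antibodies are rabbit. If you cannot obtain sc-1549-R, screen antibodies against other mTOR epitopes on arsenite-treated cells.

For each antibody, divide the mean signal inside its marker's mask by that in adjacent cytoplasm. Keep the two results apart, because their brightness does not reveal how total mTOR is divided. Staining Raptor helps too, since Raptor in apparently mTOR-negative granules should make you doubt the antibody.

The evidence for this selectivity is qualitative, and cross-reactivity remains possible, so repeat your knockdown with the second antibody and check that the granule signal fades.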